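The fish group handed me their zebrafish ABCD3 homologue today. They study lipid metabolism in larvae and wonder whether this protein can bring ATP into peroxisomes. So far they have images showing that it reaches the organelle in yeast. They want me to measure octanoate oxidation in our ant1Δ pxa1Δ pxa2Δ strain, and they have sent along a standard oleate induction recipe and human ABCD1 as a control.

I first need to consider what else this protein carries. Human ABCD3 readily accepts oleoyl-CoA, which seems to crowd out ATP after oleate growth, even in washed cells. If the fish protein is similar, their recipe could give me a false negative. ABCD1, with its preference for longer chains, would give no warning. So I will grow on ethanol, which leaves enough β-oxidation to work with.

I will put the gene behind CTA1, which does not need oleate, and allow at least 24 hours of preculture in selective 0.5% glucose. The overnight culture, at 28°C, gets 2% ethanol, 1 g/L yeast extract, 6.7 g/L yeast nitrogen base, supplements and 25 mM potassium phosphate at pH 6. I must keep out both oleate and Tween 80, which would bring oleate back as an ester.

Next day I will wash the cells into 9 g/L NaCl, without glucose, at OD600 1. One volume goes into nine of assay saline, for 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. The sealed vials get an hour at 28°C, then perchloric acid, then overnight CO₂ trapping in NaOH. My rate is (labelled CO₂ + acid-soluble products) / (time × cell number), judged against vector cells grown the same way.

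Oleate is my best guess at the preferred fatty acid, so I will add it to duplicate transporter and vector cultures and look for a narrower gap.

A positive could reflect CoA supply, so I will also need peroxisomal ATeam readings in MES with 2% glucose. I will correct for background, subtract the nonbinding sensor's 527/475 nm ratio from the active one's, and check with a cytosolic sensor that the strains have comparable ATP there.

I should tell the group that I am extrapolating. Even human ABCD3 has only oxidation evidence, competition is inferred from intact cells, and ethanol itself alters metabolism and expression.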